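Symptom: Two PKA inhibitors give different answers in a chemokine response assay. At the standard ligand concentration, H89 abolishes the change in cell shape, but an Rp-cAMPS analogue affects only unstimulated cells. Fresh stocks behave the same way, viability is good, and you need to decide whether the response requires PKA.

This pattern can arise when stimulation generates enough cAMP to outcompete the Rp analogue, leaving ATP-competitive H89 unaffected. Gi signaling does not exclude it: CXCL12 promptly increases cAMP in CEM T cells, partly through calcium. Before blaming H89's other targets, use three- to fourfold less ligand with the same antagonist concentration. Check that vehicle cells still respond, and compare each treatment with its own resting baseline. Restored inhibition points toward PKA. Evidence beyond one cell line is thin, so confirm with a PKA biosensor and the anchoring inhibitor Ht31.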